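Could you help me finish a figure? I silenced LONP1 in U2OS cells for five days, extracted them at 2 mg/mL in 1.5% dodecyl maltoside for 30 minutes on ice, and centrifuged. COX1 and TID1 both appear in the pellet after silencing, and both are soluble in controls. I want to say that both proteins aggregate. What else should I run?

Run the extraction with and without sonication, because these proteins may part ways. COX1 sits in the membrane, and detergent alone can leave it in easily dispersed material that sediments beside resistant aggregates.

Halve each fresh lysate. Give one half eight 5-second pulses on ice, in detergent and before centrifugation, then spin the halves together. Calculate each protein's pellet signal over its pellet plus supernatant signal. TID1 should remain insoluble in silenced cells. Claim COX1 aggregation if its excess over controls also survives. If only COX1 is released, call it detergent-insoluble but sonication-sensitive.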